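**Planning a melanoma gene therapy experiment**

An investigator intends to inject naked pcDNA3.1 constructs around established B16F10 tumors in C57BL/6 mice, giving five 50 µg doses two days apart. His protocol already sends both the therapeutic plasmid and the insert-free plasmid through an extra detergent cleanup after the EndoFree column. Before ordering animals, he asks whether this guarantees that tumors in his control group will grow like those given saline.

He can expect minimal background, but he has no guarantee of zero. In this model, column-only empty vector retards growth even below 0.1 EU/ml, while vector further extracted with Triton X-114 barely affects it. How much of that contrast the extraction itself produces is unresolved, because the DNA may have mild, variable activity of its own.

His design is sound regardless, since identical preparation accounts for residual activity. He should extract both plasmids, retain saline to reveal any background, and measure the therapeutic effect against the extracted empty vector.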